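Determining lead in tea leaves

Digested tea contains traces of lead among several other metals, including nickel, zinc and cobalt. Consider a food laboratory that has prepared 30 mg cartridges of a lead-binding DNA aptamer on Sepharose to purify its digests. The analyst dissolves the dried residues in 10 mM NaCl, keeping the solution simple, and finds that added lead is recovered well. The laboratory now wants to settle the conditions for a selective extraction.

Low salt leaves the DNA backbone and support free to bind divalent metals indiscriminately. Lead is recovered, but other metals come too, and unrelated DNA also retains it. The medium must suppress this background.

Use 5 mM MgCl₂ at pH 6.0 with no added buffer. With solutions at 4 °C, condition with 5 mL, apply 1 mL of sample in that medium after checking its pH, and wash with 5 mL. A shorter wash discriminates less well. Release the lead at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, letting each stand for seven minutes.

Treat a poly-T cartridge identically, and determine each metal in every fraction as 100 × concentration × fraction volume / mass loaded. At 30 ng per metal, about four fifths of the lead should elute from the aptamer and a tenth from the control, with most nickel, zinc, cobalt and cadmium removed. Copper is not removed.

Tea brings its own salts, notably potassium, which may leave lead on control DNA. Confirm both results in actual digests, and lengthen the wash or reconsider the medium if the control is high.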